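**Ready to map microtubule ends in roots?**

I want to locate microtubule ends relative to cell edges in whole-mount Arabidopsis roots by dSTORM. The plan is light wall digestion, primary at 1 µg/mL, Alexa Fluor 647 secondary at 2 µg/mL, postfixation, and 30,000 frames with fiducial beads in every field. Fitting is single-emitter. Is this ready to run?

**Best answer**

Drift is the usual fear with long acquisitions, but your beads let you correct it.

I'd look instead at using a thin-sample labeling dose in an intact organ. When positions come from isolated flashes, every surplus fluorophore can spoil a measurement by glowing behind it or lighting up beside it.

Root walls restrict TIRF, so your beam will reach plenty of out-of-focus secondary, and dense arrays will blink on top of themselves. Filaments could dissolve into haze, taking their ends with them, however good they look by confocal. Experience varies between labs, so run a pilot first.

Your 2 µg/mL may be 20-50 times too much. Leave the primary alone and compare secondary at 0.02, 0.04, 0.1 and 0.4 µg/mL. Expect the useful range to be around 0.04-0.1. Overdilution matters especially for you, because labeling gaps look like ends, so take the best localization precision you can get while filaments still run continuously.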